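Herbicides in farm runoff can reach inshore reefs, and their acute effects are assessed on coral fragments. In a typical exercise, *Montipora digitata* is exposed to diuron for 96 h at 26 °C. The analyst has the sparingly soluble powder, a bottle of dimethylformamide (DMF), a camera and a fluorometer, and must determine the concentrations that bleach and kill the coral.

The most consequential choice is how the powder enters the water. Convention permits 100 µL/L of solvent, but less DMF than this can make *M. digitata* extrude its mesenterial filaments, the digestive threads inside each polyp. Mortality, tissue loss, colour and photosynthetic yield may reveal nothing even at fifteenfold the permitted amount. A stressed solvent control can therefore pass inspection.

Prepare a saturated seawater stock instead. Stir surplus diuron in a glass vessel at 26 °C for at least 48 h, rest it for at least an hour, and take the middle 80% with a glass pipette, avoiding crystals. This is the highest available treatment, and seawater dilutions supply the others. Renew at 48 h and confirm concentrations in new and spent water.

Where DMF is indispensable, keep it equal across treatments at about 6 µL/L or less. Sensitivity is known from just one clone, so inspect both seawater and solvent controls by stereomicroscope for extrusion and deep polyp retraction. Untreated fragments occasionally extrude filaments too, but a higher frequency with DMF warrants less solvent and a warning of possible confounding.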